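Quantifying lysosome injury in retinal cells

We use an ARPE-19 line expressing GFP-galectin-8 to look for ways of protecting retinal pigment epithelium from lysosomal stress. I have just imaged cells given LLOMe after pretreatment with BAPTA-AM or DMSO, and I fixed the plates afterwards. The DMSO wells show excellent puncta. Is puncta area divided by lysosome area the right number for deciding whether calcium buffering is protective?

Best answer: That ratio works only if the reporter still reaches damaged lysosomes under chelation, which your DMSO wells cannot show. At bacterially damaged macrophage phagosomes, BAPTA-AM can almost erase galectin-8 recruitment while damage persists, apparently by buffering local Ca²⁺ leakage. This has not been established for LLOMe or overexpressed reporters, so check it in your cells.

Immunostain the plates for endogenous galectin-3 and LAMP1. Make galectin-3 your damage measure, since its recruitment survives chelation, and detect it without reference to the GFP mask. Run DMSO, BAPTA-AM and an equal concentration of the slower chelator EGTA-AM, each with and without LLOMe, at a dose giving clear but unsaturated galectin-3 labelling. Subtract each arm's uninjured mean from its injured mean of positive lysosomes per cell, then compare arms within each independent experiment.

Separately, report the share of galectin-3-positive lysosomes that carry GFP. If that share collapses while galectin-3 holds or climbs, suspect the reporter's recruitment. If both markers drop, confirm protection by measuring release of preloaded dextran. That assay also helps with small lesions, because galectin-3 favours extensive damage.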